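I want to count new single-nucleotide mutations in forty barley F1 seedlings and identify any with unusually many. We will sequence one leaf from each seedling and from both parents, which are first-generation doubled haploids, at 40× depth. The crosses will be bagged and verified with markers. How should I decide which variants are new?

Stray pollen is the natural concern, but your markers will catch it.

You are judging novelty against a sampled tissue, which misleads if that tissue has lost an allele that the parent transmitted. In human trios, a deletion in a dominant blood clone does this, leaving a regional cluster of inherited variants that look new. It requires a heterozygous parent, whose surviving copy supplies convincing reads of a different allele.

Your parents began with two identical copies of each chromosome. Losing one leaves the same sequence visible, so no block of inherited variants can be concealed.

Use ordinary trio calling. Keep well-mapped sites with good depth in all three plants, a heterozygous seedling, and an allele absent from both parents. Divide by callable bases and compare seedlings, with no additional screen for parental loss of heterozygosity.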